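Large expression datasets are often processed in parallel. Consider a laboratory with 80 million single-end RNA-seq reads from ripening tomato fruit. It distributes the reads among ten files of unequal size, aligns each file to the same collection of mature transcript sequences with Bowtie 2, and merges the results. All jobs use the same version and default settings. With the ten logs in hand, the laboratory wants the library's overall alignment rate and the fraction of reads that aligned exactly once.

Most people would begin by adding up the counts in the logs, and here that is correct.

Pooling is safe when a read's alignment does not depend on the other reads in its job. That condition fails with default HISAT2, which reuses splice sites found earlier in a run. Those sites seem chiefly to supply further candidate locations, so a job given only part of a library can report a multimapped read as unique. Such a pipeline needs to be checked against an unsplit run.

This laboratory uses Bowtie 2, which learns no junctions and aligns each read independently against a fixed index. The exons are already joined in the transcript reference, and every job has the same information. Dividing the input therefore withholds nothing from the search, and the standard calculation applies.

1. Verify that all ten jobs completed and that their input counts sum to the library total, N. This catches omitted or repeated files.
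2. Add the counts of reads that aligned exactly once, and call the sum U.
3. Add the counts of reads that aligned more than once, and call the sum M.
4. Check that U, M and the summed unaligned reads together equal N.
5. Calculate the overall alignment rate as 100 × (U + M) / N, and the percentage aligned exactly once as 100 × U / N. Work from counts, because a simple average of the ten percentages would give small files too much weight.
6. Report both values with the aligner version and reference. State that the reference contains transcripts, since a read from an exon shared by several isoforms can align more than once despite coming from one gene.

These totals describe the whole library. The laboratory can use them without realigning the reads in a single job or correcting for the number of files.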